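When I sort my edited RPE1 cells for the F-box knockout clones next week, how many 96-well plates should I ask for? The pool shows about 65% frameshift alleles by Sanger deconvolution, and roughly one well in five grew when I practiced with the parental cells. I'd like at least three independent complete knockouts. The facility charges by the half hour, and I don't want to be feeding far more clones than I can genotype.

Ask for three plates, and plan to genotype about 24 clones. At your practice rate, you'll get roughly 19 colonies per plate. With 65% frameshift alleles and two gene copies, about 40% of clones should have both disrupted, so 24 should yield around ten knockouts. Two plates would probably do, but the third covers poorer survival of edited cells. Each takes only a few minutes, so three should fit into half an hour, though check whether setup counts toward your slot.

Arrive with filtered cells and plates already containing 150 µL per well, ideally half filtered conditioned medium, and request single-cell mode with a 100 µm nozzle. The plates need little attention until days 7 to 10, when you can mark wells with a single colony and feed only those.

Expand your 24 at about two weeks, including some slower growers, because the knockout may reduce fitness. Take cells for PCR at that first split and leave the spare colonies in place until the results arrive. Favor clones with two different frameshifts, since they are easy to establish as independent and an apparent homozygote can hide a large deletion. Confirm protein loss if you have an antibody.

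If nearly every clone retains a wild-type or in-frame allele, suspect a growth requirement and switch to inducible depletion.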